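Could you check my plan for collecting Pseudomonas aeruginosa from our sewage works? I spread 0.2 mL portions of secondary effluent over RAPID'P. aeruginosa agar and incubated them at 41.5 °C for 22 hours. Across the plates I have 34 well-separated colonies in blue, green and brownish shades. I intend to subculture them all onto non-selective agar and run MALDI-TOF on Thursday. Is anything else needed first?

No, go ahead. An extra streak on the selective agar is useful when colonies come from a filtration membrane. Roughly a quarter of presumptive colonies from effluent membranes fail once placed directly on that medium, while nearly all true P. aeruginosa regrow. Yours came from spread plates, so they have already shown that they grow in contact with it.

Subculture all 34 and identify them as planned. Keep the brownish ones in, since most true effluent colonies have that tinge, and record as P. aeruginosa only those that MALDI-TOF confirms.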